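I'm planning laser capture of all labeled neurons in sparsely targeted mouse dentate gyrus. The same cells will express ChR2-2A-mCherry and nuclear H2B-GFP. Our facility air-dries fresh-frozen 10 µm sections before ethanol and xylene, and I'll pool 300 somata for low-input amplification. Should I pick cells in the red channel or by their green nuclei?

Most people would ask about RNA quantity, but 300 somata with amplification is adequate. What caught my eye was the option of falling back on a sturdier marker after destructive processing. That is often unnecessary, since signals fastened to a structure can outlive the cell. Fluorophores fused directly to multipass proteins, as in ChR2-YFP, still reveal somata and dendrites after exactly this treatment.

That requires a physical connection, though, and your 2A peptide makes the channel and mCherry separate proteins. The mCherry is therefore soluble and will disappear during air-drying, apparently escaping through damaged membranes. Some soluble reporters can mark somata when tissue is embedded fresh and sections remain frozen until rapid dehydration, but your facility's procedure is different.

So the conventional choice is right. Nuclear reporters can withstand this processing, and yours marks the cells you want. Use the green channel, capture the somata around those nuclei, and lyse within about an hour.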